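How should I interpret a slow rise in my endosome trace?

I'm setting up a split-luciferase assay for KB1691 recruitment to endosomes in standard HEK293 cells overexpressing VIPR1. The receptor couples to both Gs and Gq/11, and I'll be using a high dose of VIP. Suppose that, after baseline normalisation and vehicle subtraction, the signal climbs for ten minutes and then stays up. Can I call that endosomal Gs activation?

Your particular combination of VIPR1, KB1691 and endosomes settles this. KB1691 can pick up a Gq/11-dependent signal when a receptor coupling to both G proteins is overexpressed, and with VIPR1 it does so at the plasma membrane. In your cells, however, VIPR1-driven KB1691 recruitment to endosomes can be read as Gs without a Gq/11 inhibitor.

Drop the first 60 seconds after adding VIP, when plasma membrane signal can bleed through. Your rise would extend well beyond that window, so go ahead and report it as endosomal Gs activation.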